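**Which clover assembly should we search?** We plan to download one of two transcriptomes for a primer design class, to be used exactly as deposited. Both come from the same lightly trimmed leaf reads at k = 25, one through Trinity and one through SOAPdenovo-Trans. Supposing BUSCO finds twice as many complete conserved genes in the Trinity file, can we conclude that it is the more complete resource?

**Best answer.** Two programs received identical input, and uniform treatment can shortchange a candidate with different needs. An acid treatment that frees lipid A from the surface molecules of several bacterial strains can likewise release little from another.

That may well have happened here. Light trimming slightly helps Trinity but can halve SOAPdenovo-Trans's recovery at k = 25. Anyone ranking the programs should give the latter error-corrected reads trimmed with a Q15 window, accept losing nearly a quarter, and try k = 21 or multiple k-mers, where it can catch up.

However, the handicap misleads only if you infer what the software could achieve. You will use the files as deposited, and a missing gene is missing whatever the reason. So yes, run BUSCO with the same lineage set on both, and take the higher-scoring file.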